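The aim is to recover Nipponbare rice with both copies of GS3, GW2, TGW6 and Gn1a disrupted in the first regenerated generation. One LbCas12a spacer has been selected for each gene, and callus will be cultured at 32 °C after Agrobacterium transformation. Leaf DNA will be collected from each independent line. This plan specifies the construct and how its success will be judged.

Each crRNA will sit between its own hammerhead and HDV ribozymes, within a maize ubiquitin cassette separate from the nuclease's. Both features are specified because neither alone delivers near-complete biallelic editing. Despite Cas12a's processing activity, a compact array with only terminal ribozymes can perform poorly even from a dedicated promoter. Success will be the fraction of lines that amplicon sequencing shows to be biallelic at all four loci. Because findings differ across laboratories, we will check this fraction in at least 30 lines before adopting the design.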